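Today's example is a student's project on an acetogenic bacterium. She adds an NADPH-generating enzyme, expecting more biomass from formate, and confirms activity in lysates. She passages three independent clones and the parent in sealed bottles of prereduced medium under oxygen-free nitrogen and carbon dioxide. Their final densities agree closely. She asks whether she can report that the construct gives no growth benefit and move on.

When would we distrust a flat result like this? We would hesitate if the cells were respiring oxygen. There, formate inhibits complex IV, and an added NADPH supply can raise reactive oxygen species until the damage hides the gain. Reports on that effect are mixed, so you would check your own strain, measuring those species and comparing it with its parent with and without an antioxidant.

Now look at her bottles. The medium is prereduced, and the headspace contains no oxygen. Electrons cannot leak to oxygen that isn't there, so this route to superoxide and peroxide is closed. A scavenger experiment would be looking for a cost she has no reason to expect.

She can therefore read her comparison in the ordinary way. She should report the engineered-to-parent biomass ratio with its confidence interval and state that she detected no benefit under these conditions. If she wants to know why, she can ask whether the enzyme carries flux inside the cell, and then whether ATP supply or assimilation sets the limit. Yes, she can move on.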